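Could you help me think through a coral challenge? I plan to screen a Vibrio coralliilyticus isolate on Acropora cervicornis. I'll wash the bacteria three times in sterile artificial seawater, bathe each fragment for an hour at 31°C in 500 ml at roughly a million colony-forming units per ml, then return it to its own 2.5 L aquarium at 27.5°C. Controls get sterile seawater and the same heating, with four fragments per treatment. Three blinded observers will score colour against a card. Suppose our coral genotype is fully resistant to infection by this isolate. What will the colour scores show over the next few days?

If I imagine this screen wrongly labelling a resistant coral as susceptible while the controls stay healthy, I have to look at what only the challenged fragments receive. That is bacterial biomass and anything carried with it, since sterile seawater cannot reveal a general reaction to a dense suspension.

So how heavy is the dose? A million cells per ml in 500 ml is 5 × 10⁸ cells, or very roughly half a milligram of wet biomass. Reef water commonly holds around a million bacteria per ml already, although these are smaller and less active than cultured Vibrio, and coral mucus holds more. To cause paling through oxygen depletion or fouling, I would expect to need a dose orders of magnitude higher, or prolonged exposure with nutrients. Here the bath lasts an hour, and only a small carryover reaches each 2.5 L aquarium.

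I also wonder about broth and secreted proteases, which could harm tissue without infection. Three washes should remove nearly all of these, and washed cells at this density have little time to replace them. The hour at 31°C is shared with the controls and is too brief to be likely to bleach either group.

I therefore expect the colour scores to stay near baseline over the next few days, with challenged fragments indistinguishable from controls. There may be brief polyp retraction or mucus release, and scoring scatter of perhaps half a card step, but there should be no progressive paling or tissue loss.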